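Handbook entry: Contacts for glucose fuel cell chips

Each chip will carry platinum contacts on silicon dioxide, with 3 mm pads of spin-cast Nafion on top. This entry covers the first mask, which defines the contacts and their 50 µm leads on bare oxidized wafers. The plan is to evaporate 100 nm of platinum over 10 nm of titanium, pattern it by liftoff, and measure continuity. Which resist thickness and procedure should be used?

Liftoff depends on the material inside each opening separating cleanly from the material on top of the resist. For spin-cast Nafion, informal experience suggests that very thick resist, about 15–20 µm, helps, even though the dry film is well under a micrometer thick. This mask, however, patterns only 110 nm of evaporated metal, and no Nafion is on the wafer yet. Standard thin resist is right for the job.

1. Clean the wafer and bake it dry, because grease and moisture weaken resist adhesion.
2. Spin on 1–2 µm of your usual liftoff resist and soft-bake it as specified. This is roughly ten or more times the height of the metal, which gives ample clearance.
3. Expose and develop with the normal liftoff recipe. Aim for vertical or undercut walls, since walls that slope gently toward the opening collect a continuous coat of metal.
4. Inspect the openings and clear any residue with a brief oxygen plasma. Metal that lands on leftover resist can come away during stripping.
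5. Evaporate 10 nm of titanium and then 100 nm of platinum without breaking vacuum. The titanium anchors the platinum to the oxide. Keep the wafer facing the source so that little metal reaches the walls, and avoid overheating the resist.
6. Soak the wafer in the appropriate remover until the unwanted metal floats free. Rinse it with fresh solvent and then 2-propanol before drying, because flakes that dry onto the surface are hard to remove.
7. Examine the edges under a microscope and probe the contacts. Each lead should conduct from end to end and be isolated from its neighbors.

The resist for the Nafion pads is a separate choice that belongs to the later mask. For these contacts, go ahead with the usual 1–2 µm.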